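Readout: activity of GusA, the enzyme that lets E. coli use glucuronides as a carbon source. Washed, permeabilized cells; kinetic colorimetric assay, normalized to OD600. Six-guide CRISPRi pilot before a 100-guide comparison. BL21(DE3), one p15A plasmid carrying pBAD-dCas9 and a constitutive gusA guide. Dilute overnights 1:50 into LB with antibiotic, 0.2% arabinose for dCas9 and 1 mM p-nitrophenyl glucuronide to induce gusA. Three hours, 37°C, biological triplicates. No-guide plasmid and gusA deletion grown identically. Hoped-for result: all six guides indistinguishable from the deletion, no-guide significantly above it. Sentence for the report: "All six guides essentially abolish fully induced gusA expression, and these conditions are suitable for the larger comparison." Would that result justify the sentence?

Let's see, leftover enzyme could hide a knockdown, but gusA induction only starts at dilution, so there should be little to carry over. The inducer releases yellow nitrophenol, but washing and reading a slope take care of that. Permeabilizing removes transport differences from the assay, and the deletion gives us the floor.

What sets the ceiling, though? It's the no-guide culture, grown with 0.2% arabinose. BL21(DE3) can metabolize arabinose, unlike common pBAD hosts such as TOP10, so we're feeding it about 13 mM sugar. And gusA belongs to an operon for an alternative carbon source, which depends on cAMP-CRP as well as its inducer. Arabinose consumption can lower cAMP, so the sugar that turns on dCas9 may itself hold gusA down. I wouldn't count on it running out in three hours, since the cultures are dilute for much of that time.

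Growing everything identically means a difference can still be attributed to the guides. But nothing here tells us the control is fully induced. Suppose full induction is 100 units above the deletion, our control reaches 5, and we can't resolve anything below 2. The control could be significantly positive while guides giving 60% and 99% repression both look like the deletion. Six apparently perfect guides could just mean a narrow assay window, which would be a poor basis for comparing a hundred.

So no, that result wouldn't justify the sentence. It would show that all six reduce activity to the detection limit in this medium. I'd run the pilot with one added condition, the no-guide strain with glucuronide but no arabinose, and report each guide's residual activity with a confidence bound. If arabinose costs little signal and those bounds are tight, scale up. If it suppresses the control substantially, move dCas9 to a non-sugar induction system first.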